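When does a promising sign mean that the job is done? In antibiotic-treated mice given donor faeces, gut bacterial numbers rebound within days, as they do without any transfer. A donor-like community takes about a week, so the total announces success too soon.

Likewise, a *Pseudomonas* colony that clears milk agar looks able to live on milk protein. But that takes a second secreted enzyme, which the clearing doesn't report and some mutants don't supply. Each test is satisfied before all the requirements are met.

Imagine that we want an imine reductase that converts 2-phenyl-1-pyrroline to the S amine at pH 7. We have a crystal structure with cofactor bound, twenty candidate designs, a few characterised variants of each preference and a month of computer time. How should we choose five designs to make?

Any prediction must choose how far along the reaction to look, and stopping early leaves later obstacles unseen. The cheap option counts simulated poses in which the reactants are lined up. Plentiful poses resemble plentiful bacteria or cleared milk, while the unexamined requirement is hydride transfer, here to a carbon bearing a phenyl ring.

That ring is a warning. For diaryl epoxides in epoxide hydrolase, even exhaustive counting does no better than guessing the product's handedness, probably because the deciding collisions and orbital overlap develop only in the transition state. The error goes in either direction, so retesting only the winners would leave good designs lost. Whether this reductase suffers equally needs checking.

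Plan, therefore, to compare the R- and S-forming transition states by density functional theory, using about 300–350 atoms around the reacting site. Run the characterised variants first, and require the correct preferences. Allow pose counting as a filter only if it passes that test too. Then make the five designs whose energy gaps most favour S while keeping a reasonably low barrier.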